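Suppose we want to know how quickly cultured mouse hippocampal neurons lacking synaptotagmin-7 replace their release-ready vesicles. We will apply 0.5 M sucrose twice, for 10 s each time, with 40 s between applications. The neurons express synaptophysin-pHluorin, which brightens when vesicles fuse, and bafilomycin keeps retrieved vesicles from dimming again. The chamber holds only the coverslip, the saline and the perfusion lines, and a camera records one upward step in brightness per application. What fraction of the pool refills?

A hasty answer would call the ratio of those steps an underestimate, borrowing a worry from electrophysiology that doesn't belong here.

Recall where that worry comes from. When cultured mouse hippocampal neurons deficient in synaptotagmin-1, -7 or both are recorded in whole-cell mode, the resistance between pipette and cell roughly doubles between sucrose pulses 40 s apart. The measured current passes through this access resistance, so circuit theory predicts a shrunken second response and understated recovery. That is why someone patching these cells should measure the resistance before each pulse.

Now look at our chamber. We have the same neurons, the same sucrose and the same timing, but no pipette is attached to any cell. Our signal reaches the camera as light. Whatever drives the resistance up in a patched neuron, we have no such resistance to change.

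So measure each step from the plateau just before it, and divide the second step by the first. Report that number as the fraction of the pool refilled in 40 s.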